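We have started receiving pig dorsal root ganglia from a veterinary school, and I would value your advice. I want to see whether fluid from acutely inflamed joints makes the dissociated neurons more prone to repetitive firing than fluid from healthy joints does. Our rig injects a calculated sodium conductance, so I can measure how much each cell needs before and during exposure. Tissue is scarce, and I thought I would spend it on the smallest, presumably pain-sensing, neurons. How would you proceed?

I would give priority to the medium–large neurons. On this measure, small cells tend to be so close to repetitive firing that inflammation has little distance to move them, and you could wrongly call the fluid inactive. Larger cells may lose half their threshold or more.

That expectation comes from limited work with mediators and may not hold for pigs or joint fluid. Do not import the 30 µm cutoff. Use your first preparations to plot baseline threshold and shift against diameter, check drift in plain saline, and then fix your size criterion.

In each transiently firing cell, start from −65 mV and raise the conductance until a two-second step at rheobase yields four or more spikes, rechecking rheobase at every increment. Divide by capacitance. Do it again in the fluid, at the rheobase you find there, and assign zero if trains appear without help.

Compare the absolute decreases between the two fluids with baseline in the model, since log ratios fail at zero. Report any small cells separately, and do not read a flat result as proof that they are unaffected.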